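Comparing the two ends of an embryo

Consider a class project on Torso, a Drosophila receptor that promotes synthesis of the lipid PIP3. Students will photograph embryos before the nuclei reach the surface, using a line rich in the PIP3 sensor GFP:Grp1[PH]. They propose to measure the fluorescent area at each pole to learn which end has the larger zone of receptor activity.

Abundant GFP:Grp1[PH] accumulates at both poles of early Drosophila embryos even without maternal Torso, so fluorescent area cannot be equated with receptor activity.

Photograph a few embryos from wild-type and torso mutant mothers laterally, before cycle 9, under identical conditions. Where mutant signal remains, add a membrane marker and reduce the PIP3-making enzyme PI3K. A decline relative to the marker suggests, without proving, real PIP3. Equal marker enrichment calls for normalization. Otherwise, try less sensor or another probe. Measure activity zones only with a readout that disappears in the mutants.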